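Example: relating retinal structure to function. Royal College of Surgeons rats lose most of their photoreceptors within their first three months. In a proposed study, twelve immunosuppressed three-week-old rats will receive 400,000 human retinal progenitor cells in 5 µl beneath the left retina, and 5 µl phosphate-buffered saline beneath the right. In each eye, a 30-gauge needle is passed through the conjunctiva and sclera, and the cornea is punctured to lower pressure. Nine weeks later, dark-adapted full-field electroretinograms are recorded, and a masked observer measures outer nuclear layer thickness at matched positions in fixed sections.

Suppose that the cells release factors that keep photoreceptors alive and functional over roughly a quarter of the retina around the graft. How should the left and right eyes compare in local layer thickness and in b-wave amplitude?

Let's ask what differs between the eyes besides the cells. Subretinal injection can damage photoreceptors, and in these rats it can also protect them by releasing survival factors and washing out debris. But both eyes get the same needle, volume and corneal puncture, and share the immunosuppression. Would the injury really cancel? Perhaps not exactly, but to erase the difference, saline would have to rival sustained graft support. Its protection is usually local and fading by nine weeks, so we expect a modestly raised baseline.

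Next, could a full-field recording miss a quarter of the retina? It sums the whole response, so we dilute the local effect. However, at twelve weeks the control retina responds very weakly, and a functioning quarter should stand out against that background.

So we expect a clearly thicker outer nuclear layer near the left graft, roughly several rows of nuclei against one or two at the matched right position, with perhaps a small spared patch at the saline needle track. Far from the graft, both eyes should be similarly thin. The left b-wave should also be larger, though well below that of a healthy rat, since most of its retina still degenerates.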